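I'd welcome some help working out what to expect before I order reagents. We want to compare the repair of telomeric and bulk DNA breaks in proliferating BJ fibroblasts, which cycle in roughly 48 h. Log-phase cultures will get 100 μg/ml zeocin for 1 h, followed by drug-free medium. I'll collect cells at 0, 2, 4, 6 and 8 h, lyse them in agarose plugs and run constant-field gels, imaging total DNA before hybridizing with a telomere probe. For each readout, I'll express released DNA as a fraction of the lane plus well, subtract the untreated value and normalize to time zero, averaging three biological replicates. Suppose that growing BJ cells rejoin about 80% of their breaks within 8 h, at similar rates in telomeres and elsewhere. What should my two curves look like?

Let's start with what this gel was built for: long, linear mammalian DNA, broken roughly at random by a brief exposure. It relies on intact chromosomes staying in the well, fragments below a few megabases leaving, and the population staying comparable during repair. Our cells mostly qualify. Replicating DNA is retained more readily, but with a 48 h cycle, the S-phase share should shift only modestly in 8 h.

Could zeocin mean that we are no longer studying proliferating cells? It will trigger checkpoints, as any substantial breakage does. To change our answer, though, it would have to establish a senescent state within the chase. Senescence takes days, while much of the rejoining happens in the first couple of hours. We are measuring how cells that were growing when hit repair their DNA, which is what we want.

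Now we draw a chromosome, because the method also assumes that release tracks break number. An internal fragment needs two cuts, whereas a terminal fragment needs only one, anywhere within a few megabases of the end. With light damage, the bulk signal can therefore fall somewhat faster, although release is usually roughly proportional to damage over the assay's working range. Also, a telomere is only about 10 kb long, so most probe-positive fragments will come from breaks outside the repeats. Since we have supposed similar repair everywhere, this leaves the expected curve much the same, but it limits what we can claim from it.

So we should draw two similar curves starting at 1, dropping most steeply over the first 2 to 4 h, and flattening towards roughly 0.2 at 8 h, with bulk DNA perhaps a little lower. We should describe the probe curve as rejoining in telomere-bearing chromosome ends, since overlapping curves alone would not prove equal repair within the repeats themselves.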